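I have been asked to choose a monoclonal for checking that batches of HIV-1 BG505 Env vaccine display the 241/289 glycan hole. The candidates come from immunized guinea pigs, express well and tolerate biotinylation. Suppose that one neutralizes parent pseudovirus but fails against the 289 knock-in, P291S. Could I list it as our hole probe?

I would be naming a binding site from one alteration. Because a protein's functions share parts, an edit can reach beyond its target. I recall that mutations meant to deafen the defence enzyme ThsA to its signal can switch it on in leaves, possibly because the sensor is also a brake.

My edit has a known second effect: P291S blocks neighbouring C3/V4 antibodies too. I could end up certifying every batch by the wrong surface.

So I cannot list it yet. I will test the 241, 289 and 465 knock-ins separately, plus mutants at 339, 392 and 357–360, flagging any IC50 that more than doubles. Loss at 357–360 would suggest the C3 region: C3/V4 if glycans 339/392 matter and 241 does not, whereas T465N loss would tentatively favour C3/465 only in a candidate tolerating both hole knock-ins. I want loss at 241 with the C3/V4 mutants still neutralized. Since fusion-peptide antibodies can also fail at 241, I will then confirm the footprint by negative-stain microscopy.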